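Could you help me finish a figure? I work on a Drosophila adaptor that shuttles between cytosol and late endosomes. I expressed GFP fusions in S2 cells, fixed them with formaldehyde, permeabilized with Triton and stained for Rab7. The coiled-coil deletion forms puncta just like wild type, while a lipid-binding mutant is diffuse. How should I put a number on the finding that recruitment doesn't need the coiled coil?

Most people would quantify colocalization on those slides. However, detergent can remove cytosolic adaptor, making feeble recruitment look normal even beside a diffuse mutant. Processing can also destroy real puncta.

Instead, image living cells with matched, near-endogenous expression. Mask endosomes using an independent red marker, subtract background, and calculate 100 × summed GFP inside the mask / summed whole-cell GFP. Compare both mutants with wild type and free GFP before judging the coiled coil. Labs report mixed experiences with these artifacts, so check each fusion live against its fixed appearance.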